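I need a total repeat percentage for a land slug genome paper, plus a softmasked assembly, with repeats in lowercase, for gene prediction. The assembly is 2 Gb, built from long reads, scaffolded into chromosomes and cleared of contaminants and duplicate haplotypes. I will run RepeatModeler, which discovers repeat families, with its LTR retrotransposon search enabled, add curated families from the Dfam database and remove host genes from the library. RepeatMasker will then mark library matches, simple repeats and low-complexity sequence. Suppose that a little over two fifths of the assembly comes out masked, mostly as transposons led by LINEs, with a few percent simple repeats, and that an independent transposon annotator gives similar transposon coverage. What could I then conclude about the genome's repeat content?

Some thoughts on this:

A little over two fifths of 2 Gb is about 850 Mb, leaving roughly 1.15 Gb unmasked. What is in that remainder? Twenty thousand genes with 1.5 kb of coding sequence each would explain only 30 Mb. Introns and unique intergenic DNA could fill much of the rest, but unmasked only means unrecognized.

Could the masked figure be inflated? Duplicate haplotypes, contaminants and host gene families can all pass for repeats, but each is being removed. Could the assembly have lost many transposons? Long reads span most insertions of a few kilobases, so that seems unlikely. Very old copies will have decayed beyond recognition, though that limits every annotation.

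Does the second annotator confirm the total, then? It supports the transposon share, but a tool seeking transposons could agree perfectly while overlooking other repeats. So which step would catch tandem arrays? RepeatMasker's simple-repeat search targets short units. Longer minisatellite and satellite units generally need a library entry. RepeatModeler recovers some, but it samples the genome and is designed for interspersed families, while its LTR search looks for retrotransposon structure. Thousands of local arrays, each with its own motif, could therefore be assembled correctly and still go unmasked. Would that matter? Every 100 Mb missed is five percentage points, and any open reading frames within those arrays could seed false gene models. A few percent of simple repeats puts no ceiling on this fraction.

I would conclude that at least two fifths of the assembly is repetitive, with LINEs leading the recognized transposons. I am confident of that lower bound, but see a real risk that the total is substantially higher. Before quoting a total or predicting genes, I would run Tandem Repeats Finder across the whole assembly, allowing periods up to 2,000 bases, and merge its intervals with RepeatMasker's so that each base counts once. That union should supply both the percentage and the softmask.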